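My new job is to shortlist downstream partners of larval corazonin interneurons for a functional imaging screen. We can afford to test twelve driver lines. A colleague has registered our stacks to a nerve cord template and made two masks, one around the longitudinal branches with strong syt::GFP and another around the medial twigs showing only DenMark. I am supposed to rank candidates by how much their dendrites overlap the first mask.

I should search both masks until the medial twigs have been tested with nsyb::GFP and corazonin staining. Otherwise I could discard real synaptic targets before the screen begins.

The reason is that syt::GFP can mostly mark peptide-filled dense-core vesicles, whereas classical transmitter sits in clear vesicles that often gather elsewhere. Strong longitudinal signal therefore gives me no assurance about the dark twigs.

I will outline single cells with a membrane marker and compare all the labels region by region. Twigs with DenMark and punctate nsyb::GFP but no corazonin stay in the search as probable synaptic outputs. Twigs lacking both vesicle reporters and peptide can drop in priority. Peptide-rich swellings without DenMark get a separate list, since release there is often non-synaptic.

This reporter behavior has support from just one cell class, so our cells need their own check. Before claiming medial output, I want serial immunogold sections showing clear-vesicle clusters or a dense bar in our neuron, facing a postsynaptic thickening. Meanwhile, medial candidates get some of the twelve slots.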